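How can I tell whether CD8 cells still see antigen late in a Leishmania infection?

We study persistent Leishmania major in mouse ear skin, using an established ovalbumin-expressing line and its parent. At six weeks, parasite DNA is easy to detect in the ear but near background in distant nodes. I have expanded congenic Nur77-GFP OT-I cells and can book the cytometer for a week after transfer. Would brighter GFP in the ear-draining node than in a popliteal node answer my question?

Best answer: That comparison could miss a real response. Base your conclusion on how much the donors divide in antigen-bearing mice relative to mice carrying the parent line.

In chronic Toxoplasma infection, expanded donors can have indistinguishable day-seven GFP with and without antigen, while the fully divided-out share differs about four- to sixfold. Distant nodes can also look as positive as draining ones, even when little parasite DNA remains outside the brain. The evidence comes from that model alone, and the cause is unknown, so check both points in Leishmania as follows.

1. Use recipients infected with each line at the same time. Uninfected animals will not reveal bystander division caused by infection.
2. After expansion, rest the T cells and measure baseline GFP. Stain them with CellTrace Violet immediately before intravenous transfer.
3. Seven days later, take the ear-draining node, a distant node and the infected ear as separate samples.
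4. Find donors using the congenic marker, since heavily divided cells will have lost their stain. Use unlabelled host CD8 cells to define full dilution.
5. Compute F = 100 × fully diluted donors / total donors in each sample. This describes the cells you recovered and does not tell you what fraction of the injected cells responded.
6. For each node type, take mean F with ovalbumin minus mean F with the parent line. Repeat the experiment and include experiment as a block in the analysis. A consistently positive difference supports antigen-dependent stimulation.
7. Check that donors accumulate in the ear only with antigen and are fully diluted there. Heavy dilution in the parental group points to culture-driven or bystander division.

Give GFP weight only if it separates the two infections. Remember also that dye loss does not reveal where a cell divided. If location matters, harvest some mice earlier or block node egress once the donors have homed.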